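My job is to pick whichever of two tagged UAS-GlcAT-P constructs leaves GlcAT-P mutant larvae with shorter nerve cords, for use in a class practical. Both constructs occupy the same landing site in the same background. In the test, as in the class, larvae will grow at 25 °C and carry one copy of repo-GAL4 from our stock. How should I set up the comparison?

Position effects are the obvious worry with two transgenes, but the shared landing site takes care of that.

I pause longer over the driver, since a tool for delivering something can change the outcome by itself. One copy of repo-GAL4, a lethal insertion in repo, can lengthen this mutant's cord by nearly half. That is why measuring rescue needs driver-carrying mutants as the baseline: against driverless ones, a real recovery could vanish.

But I am only choosing between two finished genotypes, and both contain the driver. It may well lengthen their cords, exactly as it will in class, and the shorter will still be the one we want. I'll rear both crosses together, measure stage-matched larvae blind, and compare the two means directly, with a confidence interval. No further genotype is needed.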